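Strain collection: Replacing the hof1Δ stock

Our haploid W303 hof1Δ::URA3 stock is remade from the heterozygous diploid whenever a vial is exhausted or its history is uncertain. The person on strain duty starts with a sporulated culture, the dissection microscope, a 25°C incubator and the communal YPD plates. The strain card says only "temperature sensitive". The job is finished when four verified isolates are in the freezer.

1. Leave the communal YPD on the shelf. At 25°C it kills these spores, while synthetic glucose medium lets most of them grow.
2. Pour synthetic complete plates with 20 g agar, 20 g glucose and 6.7 g yeast nitrogen base with ammonium sulfate per litre. Add full supplements, including uracil, adenine, leucine, histidine and tryptophan, so that all four sisters can grow.
3. Dissect onto them directly and incubate at 25°C. Temperature still matters, and 30°C is too warm.
4. Inspect from day four to about day seven, because mutants lag behind their sisters.
5. Score on synthetic plates without uracil at 25°C, and divide Ura+ by Ura− colonies. Equal segregation predicts about one. If you fall well short, try both media at 25°C and somewhat cooler, using a single sporulation, and take the best.
6. Choose four typically small mutants from separate tetrads, since large ones may be suppressed.
7. Grow them in synthetic complete at 25°C and freeze without delay. Write the medium on the card, because YPD also damages the recovered strain.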